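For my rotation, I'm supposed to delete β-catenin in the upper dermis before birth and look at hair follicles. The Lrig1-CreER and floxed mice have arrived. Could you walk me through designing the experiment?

I'd induce at E16.5 and collect at E18.5 and P2, but first check where your Cre acts. Lrig1 is also expressed in skin epithelium, where losing β-catenin itself blocks follicle formation. Efficient induction can also label reticular fibroblasts, so your deletion may extend below the upper dermis.

1. Pilot with a reporter such as Ai14, including uninduced controls for leakiness. Compare tomato with PDGFRα and keratin 14, scoring the labelled fraction in upper dermis, lower dermis, dermal sheath, dermal papillae and epithelium. The extent of deep labelling is less certain around birth than in adults, so measure it at your collection ages.

2. Meanwhile, breed Lrig1-CreER/+;Ctnnb1 fl/+ males and fl/fl females homozygous for the reporter, allowing about six months. Crossing these gives one quarter mutants, with Cre-positive heterozygous and Cre-negative littermate controls. Keep the Cre heterozygous because the knock-in disrupts Lrig1.

3. Set up timed matings, counting noon on plug day as E0.5. Start with one gavage of 50 to 75 mg/kg tamoxifen in corn oil, plus half that dose of progesterone, as your animal protocol allows. Pilot a lower dose too, though even 25 mg/kg intraperitoneally can label reticular cells. Earlier induction catches more follicles but is less specific to upper dermis.

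4. Collect at E18.5 first. Tamoxifen often disrupts delivery, so arrange foster mothers and caesarean approval before attempting P2. Watch pups closely, since this Cre also acts in the gut.

5. Fix mid-back skin flat on filter paper in 4% PFA for two hours, cryoprotect and freeze. Section along the head-to-tail axis to get full-length follicles.

6. Confirm deletion with β-catenin and LEF1 staining in each layer, because tomato doesn't prove both alleles recombined.

7. Score follicle density, stage and papilla size blind, starting with about five animals per genotype from at least three litters. Guard follicles start around E14.5, awl/auchene around E16.5 and zigzags around E18.5, so any initiation defect should mainly affect zigzags and be clearest at P2.

If the pilot shows substantial epithelial or reticular labelling, try a lower dose, accepting fewer deleted cells. Failing that, Pdgfra-CreER spares the epithelium, although it targets all dermal layers. Agree on that fallback with your supervisor now, and ask whether anyone has the intermediate crosses, as the pilot alone may fill a rotation.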